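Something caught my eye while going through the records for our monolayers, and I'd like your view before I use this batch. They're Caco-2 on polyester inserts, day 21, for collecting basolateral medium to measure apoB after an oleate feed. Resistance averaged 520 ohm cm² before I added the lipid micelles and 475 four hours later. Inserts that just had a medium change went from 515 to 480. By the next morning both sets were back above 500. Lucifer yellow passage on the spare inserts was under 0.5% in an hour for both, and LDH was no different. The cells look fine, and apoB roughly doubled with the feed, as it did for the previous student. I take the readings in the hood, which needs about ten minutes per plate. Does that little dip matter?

No, that dip doesn't matter, and I'd use the batch. Resistance fell about 9% with micelles and 7% with a medium change alone, a difference of only 10 ohm cm², which is within ordinary electrode scatter. Both sets recovered, and the low Lucifer yellow passage and unchanged LDH point to an intact barrier and healthy cells. Your apoB response matching the previous student's is further reassurance.

The likely cause is simply handling, since a medium change briefly disturbs the junctions and shifts the pH. Ten minutes in the hood adds some drift as well, although cooling by itself tends to raise resistance. For tidier readings, use prewarmed medium, take out one plate at a time, and keep the timing, reading order and electrode position consistent. A 37°C warming plate helps if you have one.

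Carry on with the same feed and collection time, keeping the medium-only inserts as your comparison. I'd only exclude an insert if it fell well beyond its controls, say by an extra 20 to 30% as a rule of thumb, and stayed down, or if Lucifer yellow passage rose above your lab's limit, commonly 1 to 2% an hour.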